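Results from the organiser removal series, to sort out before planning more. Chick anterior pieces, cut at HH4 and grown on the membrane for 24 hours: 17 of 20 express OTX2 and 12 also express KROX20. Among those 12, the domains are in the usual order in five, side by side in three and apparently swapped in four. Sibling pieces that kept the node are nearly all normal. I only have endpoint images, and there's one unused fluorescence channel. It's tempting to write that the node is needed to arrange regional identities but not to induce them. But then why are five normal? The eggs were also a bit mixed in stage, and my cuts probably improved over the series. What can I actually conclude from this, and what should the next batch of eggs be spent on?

You can conclude that anterior pieces usually express OTX2, and often KROX20, after node removal at HH4, and that their final arrangement is less reliable. You can't say that the node is unnecessary for induction, because it was signalling before you cut, and OTX2 is already expressed by then. Nor can you say that it arranges the identities, since removing it also changes the wound and the mechanics.

My best bet is that the pattern is largely specified and then displaced. If the cut leaves an open midline slot, the neural plate halves fold separately, collide and protrude backwards into it, carrying OTX2 beside or behind KROX20. The five normal ones may have healed shut, but could also have been older or retained some node.

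First, score your existing images against operation order, any stage records and whether the midline closed. Then spend the eggs on following the tissue, using strictly staged HH4 embryos and measured cuts, with about ten in each of these groups, interleaved through the session:

- Repeat the node-free pieces as before, to see how they move.
- Make node-free pieces with the cut edges pushed together. Limit spreading by burning spots in the membrane all round each with a soldering iron at about 250°C. Practise first to find a distance that keeps the slot shut without scorching tissue.
- Keep the node in pieces with a similar wound, closed and confined likewise, as your reference.

Label prospective forebrain and hindbrain with small dye spots, record which is which, and image every few hours or by time-lapse. Photograph them again before fixing, as processing may remove the dye. That frees the spare channel for NOTO or CHRD, to detect retained or regenerated axial tissue, and positives should be analysed separately. Also fix a few pieces immediately to check your cuts.

If the spots move with their expected domains, and closure restores the order without axial tissue, the effect is mechanical and coarse patterning doesn't need the node after HH4. If they stay in order but express the wrong markers, identities have changed, and grafting a node back is the next experiment. If only the normal pieces contain axial tissue, even after closure, your idea gains support. Should eggs be short, shrink the repeat group and keep the closed pieces and the tracking.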